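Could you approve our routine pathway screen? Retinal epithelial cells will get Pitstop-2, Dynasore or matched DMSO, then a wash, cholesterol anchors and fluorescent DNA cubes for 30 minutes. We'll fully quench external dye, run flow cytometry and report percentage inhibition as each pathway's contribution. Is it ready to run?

Most people would worry about outside cubes counting as uptake, but your quench covers that. I'm more concerned about converting inhibition straight into contribution, because a blocker that hinders two helpful processes reports them as one. In sea urchins, a little too much of the BMP inhibitor Smad6 also suppresses Nodal targets, probably through related machinery, exaggerating BMP's apparent role. If your drugs hinder attachment, you'll overrate both entry routes.

Not quite ready, then. Such pretreatments lower surface binding of DNA nanospheres on endothelial cells, synthetic anchors notwithstanding. The cause is unknown and your cells may differ, but prepare for both pools to shrink. Read an unquenched aliquot too, and subtract the quenched reading to estimate surface signal. Normalise each pool to DMSO. If they fall alike, lost binding could suffice. Name a pathway only where the internal pool falls much further.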